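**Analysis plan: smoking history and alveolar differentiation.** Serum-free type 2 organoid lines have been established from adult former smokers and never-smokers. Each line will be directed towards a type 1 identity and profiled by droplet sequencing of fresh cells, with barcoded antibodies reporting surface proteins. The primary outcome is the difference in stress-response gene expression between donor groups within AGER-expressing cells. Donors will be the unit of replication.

Preparation injury could imitate this outcome. We will therefore induce differentiation by seven days of LATS inhibition in otherwise unchanged expansion medium. Withdrawing Wnt activators and growth factors is unnecessary for AGER expression and can yield unhealthy organoids that dissociate only with damage. TrypLE digestion will be inspected every four minutes, for up to thirty, and its duration recorded. Residual type 2 cells will be analysed separately, and AGER-positive cells treated as transitional unless shown otherwise. Because the viability benefit is unquantified, spare domes will establish live recovery and epitope survival beforehand.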